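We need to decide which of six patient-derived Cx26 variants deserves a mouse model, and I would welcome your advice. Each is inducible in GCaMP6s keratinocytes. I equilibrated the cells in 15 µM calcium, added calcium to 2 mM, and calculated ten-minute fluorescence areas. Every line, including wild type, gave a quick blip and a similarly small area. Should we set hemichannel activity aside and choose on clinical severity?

Hold off, because even your wild type lacks the delayed wave that normally supplies most of the area. Very low starting calcium opens channels but can silence this later response, possibly an intracellular amplifier, and so hide differences between variants. Repeat with fresh cultures after 15 minutes at 60 µM. Require wild type to show a spike and then a broad peak at 2–3 minutes before comparing variants. The safe range is uncertain, so bracket 60 µM and use the level that best separates wild type with and without blocker.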